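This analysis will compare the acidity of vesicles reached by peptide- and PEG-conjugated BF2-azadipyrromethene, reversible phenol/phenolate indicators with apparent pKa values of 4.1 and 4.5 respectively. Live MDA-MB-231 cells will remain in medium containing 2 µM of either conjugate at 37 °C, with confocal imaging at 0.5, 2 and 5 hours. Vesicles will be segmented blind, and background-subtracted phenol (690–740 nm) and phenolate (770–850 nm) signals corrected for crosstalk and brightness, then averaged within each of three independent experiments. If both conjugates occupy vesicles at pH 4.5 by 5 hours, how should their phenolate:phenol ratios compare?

Let's begin with what the two channels measure. After correction for crosstalk and brightness, their ratio reports phenolate molecules per phenol molecule, which equals 10 raised to the power of pH minus pKa. The amount of dye cancels, so unequal uptake affects precision without changing the expected ratio.

Could fresh dye from the neutral medium keep supplying phenolate? It arrives in that form, but protonation takes far less than a second, while uptake and acidification take minutes. Each molecule therefore reports its current surroundings. Newly formed endosomes would be phenolate-rich because they really are less acidic, but they cannot maintain excess phenolate inside a vesicle at pH 4.5.

We could also collect light from the surrounding medium, which matters most for dim vesicles. Confocal sectioning and background subtraction should remove most of it. To erase the expected difference, the residual would have to add one and a half times the PEG conjugate's true phenolate signal, which is unlikely for clearly resolved puncta. If the vesicles were not acidic at all, we would see almost pure phenolate with both probes, so a strong corrected phenol signal is good evidence of acidity.

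Now we put in the numbers. For the peptide conjugate, 4.5 minus 4.1 gives a ratio of about 2.5, or 72% phenolate. For the PEG conjugate, pH equals pKa, giving a ratio of 1, or 50% phenolate. Taking the apparent pKa values to hold in the vesicles, we expect the peptide's ratio to be about 2.5 times the PEG conjugate's, with both probes visible in both channels. That difference arises at identical acidity, so we should convert each ratio to pH with its own pKa before comparing the vesicles.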